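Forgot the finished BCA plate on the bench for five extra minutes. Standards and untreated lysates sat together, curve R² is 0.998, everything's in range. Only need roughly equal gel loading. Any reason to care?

No, go ahead and use the numbers. BCA colour keeps developing slowly, but your standards and samples had the same extra five minutes, so the curve accounts for it. With everything in range and that fit, it's more than good enough for gel loading.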